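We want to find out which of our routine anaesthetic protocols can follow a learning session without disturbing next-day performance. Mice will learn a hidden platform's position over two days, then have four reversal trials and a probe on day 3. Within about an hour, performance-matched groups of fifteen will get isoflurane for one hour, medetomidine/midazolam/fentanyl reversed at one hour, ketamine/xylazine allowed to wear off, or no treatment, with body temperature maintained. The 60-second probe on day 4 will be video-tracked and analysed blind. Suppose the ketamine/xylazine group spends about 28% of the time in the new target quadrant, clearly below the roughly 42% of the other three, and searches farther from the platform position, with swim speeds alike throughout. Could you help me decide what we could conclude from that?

Reversal training makes a mouse form a new spatial memory that competes with the old one, and that memory goes on stabilising for hours after the last trial. A drug given in this period cannot affect the training itself, so a probe the next day mainly tests what was retained. With four quadrants, chance is 25%. Your ketamine/xylazine mice, at 28%, show little preference for the new location, while the other groups, at 42%, show a clear one.

The main alternative to a memory effect is that the mice are still sedated on day 4, since this is the one regimen that is neither quickly exhaled nor reversed. However, mice clear both drugs within hours, and the normal swim speeds argue against meaningful sedation a day later. Matching on performance, maintaining body temperature and analysing blind deal with the other likely explanations, and the greater search distance agrees with the quadrant result.

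You can therefore conclude that ketamine/xylazine, given as you routinely use it within about an hour of learning, impairs next-day memory for the new platform position, most plausibly by disrupting consolidation. Its longer action and slower recovery may contribute, so the conclusion applies to the whole protocol and does not single out ketamine's block of NMDA receptors. That suits your purpose, because it is a protocol that you are choosing.

One hour of isoflurane, or of medetomidine/midazolam/fentanyl followed by reversal, caused no detectable impairment in an experiment that was sensitive enough to reveal the ketamine/xylazine deficit. Report their differences from the untreated group with confidence intervals, which will show how small an effect fifteen mice per group can exclude. For anaesthesia after a learning session in this task, I would use either of those two and avoid ketamine/xylazine.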